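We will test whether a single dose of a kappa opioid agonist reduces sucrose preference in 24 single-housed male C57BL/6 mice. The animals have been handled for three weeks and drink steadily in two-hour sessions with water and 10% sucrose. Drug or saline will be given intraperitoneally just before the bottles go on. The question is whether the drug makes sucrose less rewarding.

Mice in this test drink so little water that a few extra tenths of a milliliter pull preference down sharply. An unfamiliar injection, even of saline, can add that much in well-handled animals while sucrose intake barely changes. Comparing the drug day with uninjected sessions could therefore suggest anhedonia where none exists.

We will take each mouse's reference ranges from four uninjected sessions, subtracting empty-cage drip. Saline injections will then immediately precede sessions every day until dosing, with about two weeks allowed for preparation. We will schedule no rest days, because the water response can persist with alternate-day injections and tends to fade with daily ones.

Dosing will require three consecutive injected sessions with water intake and preference inside the reference ranges. This criterion is unvalidated, so we will also plot daily water intake to confirm that it has settled. Steady sucrose or total intake will not qualify.

We will compare drug and concurrent saline groups on change from the final saline sessions, analyzing each volume before preference, 100 × sucrose / (sucrose + water). Extra water in both groups will prompt further habituation and retesting. Lower preference alone will not be reported as reduced reward.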